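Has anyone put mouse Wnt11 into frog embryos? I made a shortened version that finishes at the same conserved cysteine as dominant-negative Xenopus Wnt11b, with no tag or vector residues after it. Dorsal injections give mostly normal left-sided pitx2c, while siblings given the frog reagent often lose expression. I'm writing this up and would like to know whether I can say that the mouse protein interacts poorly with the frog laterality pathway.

Your stop position could explain this, even with a clean ending. Moving it 12 residues upstream boosts inhibition by human WNT11 and reduces it for frog Wnt11b, so good endpoints aren't necessarily portable. Those two proteins can't settle the best mouse position.

Make that shorter version and a neighbor or two. Inject matched doses alongside your original, full-length mouse Wnt11 and the frog reagent. Measure the mouse proteins through a common epitope, correcting for loading. Look for near full-length abundance together with increased absent pitx2c. Tally bilateral embryos separately, since they point to excess activity.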